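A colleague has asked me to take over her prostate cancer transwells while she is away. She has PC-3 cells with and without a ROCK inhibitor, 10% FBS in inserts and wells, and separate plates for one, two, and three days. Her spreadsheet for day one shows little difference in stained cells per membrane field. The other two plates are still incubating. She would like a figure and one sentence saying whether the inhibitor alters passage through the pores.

Her numbers come from a surface that gains cells through the pores and can lose them into the medium below. If arrivals and departures both increase, the count may never budge. That is plausible here, with days in serum and a drug that acts on the cytoskeleton, so I mustn't throw away the wells when I harvest.

I need three counts per well: the membrane underside, the plastic beneath it, and the living cells suspended between them. I can get the last by pelleting the lower medium. For the plastic, I'll use 70% ethanol, two careful PBS washes, and eight or so random fields.

Simply adding field averages would shortchange the much larger floor. I'll convert each to cells per unit area and multiply by the area of its own surface first.

The figure will be stacked bars, showing retained cells and dropped cells, with full height estimating crossing. If hardly any have dropped in either group, her original readout stands. Otherwise my sentence will describe total accumulation below the membrane, and note that viability and division-arrested controls are needed to attribute a difference to passage.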